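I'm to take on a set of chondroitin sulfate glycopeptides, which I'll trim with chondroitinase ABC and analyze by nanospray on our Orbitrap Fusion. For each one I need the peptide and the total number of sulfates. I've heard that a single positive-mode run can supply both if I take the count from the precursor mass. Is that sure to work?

It is workable, though exact counts depend on our source settings. Trimmed chains of 6 to 18 sugars show limited sulfate loss in Fusion nanospray. The extensive loss comes during HCD, after the precursor has been measured. Counting from fragments would therefore run low, but I needn't abandon positive mode.

I'll identify each peptide from HCD, requiring three b/y ions, m/z 362.11 and 214.09, and linker fragments or the bare peptide. Then I'll match the precursor within 10 ppm to peptide + 993.2809 + 379.1115k + 79.9568s Da, where k counts disaccharides beyond the hexasaccharide and s counts sulfates. A fragment at peptide + 212.0086 Da indicates xylose phosphate, which I'll subtract from s.

To check our source, I'll overlay chromatograms of precursors 79.9568 Da apart. If the lighter form is minor or elutes separately, the counts stand. Otherwise I'll rerun with softer settings. A falling share means keeping those settings and treating earlier counts as minimums, while an unchanged share favors a real glycoform.

I'll book one positive-mode run and write "at least" beside each count until that check is done.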